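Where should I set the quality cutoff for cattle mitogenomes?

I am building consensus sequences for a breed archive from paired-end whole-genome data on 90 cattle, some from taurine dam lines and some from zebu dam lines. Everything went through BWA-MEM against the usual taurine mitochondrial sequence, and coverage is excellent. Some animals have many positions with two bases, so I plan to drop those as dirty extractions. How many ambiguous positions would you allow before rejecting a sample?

Remap each animal to a reference from its own maternal lineage before rejecting any. A taurine reference can inflate mixed and missing sites in zebu mitochondria, so a cutoff applied now could strip good zebu sequences from your archive. Deep coverage, strict mapping quality and a 15% allele threshold do not prevent this.

1. Build a coding-region tree from your current consensuses, including the messy ones, and assign lineages from it. Breed records may not match the mitochondria.
2. Pick a complete sequence near the root of each major lineage. Pass over any with gaps, nonsense variants, many private mutations or clustered reversions.
3. Align all animals to each sequence in separate, identical runs. Keep deduplicated, properly paired primary alignments with mapping quality above 30. Require base quality of at least 20 and depth of at least five, and call a site mixed at a minor allele fraction of 0.15 or more.
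4. Tabulate mixed and missing coding positions for every animal on every reference. Compare references within each lineage using a paired rank test. Each lineage doing worse on the other's reference is the sign of bias.
5. Keep the lineage-matched alignments for everything that follows, and compare the lineages again.
6. Now set your cutoffs. For mixed and missing counts separately, calculate Q3 + 1.5 × (Q3 − Q1), where Q1 and Q3 are the lower and upper quartiles. Reject animals above either limit. Pool the lineages if their distributions agree, and otherwise give each its own limits.

Some extreme samples may persist, and contamination or nuclear copies of mitochondrial DNA remain possible causes. Support for this approach comes from one pipeline with mitochondrial-only references and no independent validation. The effect may be smaller if your reference includes nuclear sequence, and step 4 will show its size in your data.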